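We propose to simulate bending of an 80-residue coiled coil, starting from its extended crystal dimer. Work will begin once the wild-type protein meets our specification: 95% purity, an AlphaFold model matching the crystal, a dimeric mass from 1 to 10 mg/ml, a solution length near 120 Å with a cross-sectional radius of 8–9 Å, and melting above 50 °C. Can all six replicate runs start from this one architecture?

Every run will inherit one starting fold, chosen because several methods endorse it. Endorsements mislead when all of them can miss the same alternative. For a coiled coil, crystal, AlphaFold and mass can all appear to support a rod when the dissolved chains turn back on themselves to form a short four-helix dimer. Six runs would then describe the bending of the wrong object.

Such a protein would fail this specification, however. It would be roughly 60 Å long, with a cross-sectional radius of 10–14 Å. The required 120 Å is what 80 residues of continuous helix span, and 8–9 Å is the radius expected for two helices. Both are solution properties that owe nothing to the lattice or the predictor.

I support starting all six runs from the crystal dimer, with different initial velocities as usual.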